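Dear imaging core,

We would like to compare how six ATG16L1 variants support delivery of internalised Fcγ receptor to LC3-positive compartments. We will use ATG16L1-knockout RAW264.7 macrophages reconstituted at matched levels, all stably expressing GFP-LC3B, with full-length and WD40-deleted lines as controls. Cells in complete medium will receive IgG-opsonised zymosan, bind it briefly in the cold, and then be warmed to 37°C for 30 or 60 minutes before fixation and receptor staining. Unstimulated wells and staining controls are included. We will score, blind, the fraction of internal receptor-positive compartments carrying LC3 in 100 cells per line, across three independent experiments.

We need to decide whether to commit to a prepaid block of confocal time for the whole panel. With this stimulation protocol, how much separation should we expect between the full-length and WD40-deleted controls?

IgG-opsonised zymosan is well suited to separating these controls. It engages Fcγ and fungal recognition receptors together and drives a strong oxidative burst, which favours LC3 lipidation directly on the phagosome membrane. That reaction depends on the WD40 domain, through which the V-ATPase recruits ATG16L1, whereas conventional autophagy largely does not.

My main question is whether your warming times catch the response. LC3 builds up on a phagosome after closure and is removed as it matures, so a longer incubation could shrink the difference. A single late fixation would worry me. However, cold binding roughly synchronises uptake, 30 minutes should fall within the period of strong recruitment, and 60 minutes covers a variant that recruits slowly. A lower score at 60 minutes could simply reflect normal maturation.

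I also wondered whether conventional autophagy, which the deletion line retains, could deliver enough LC3 to blur the comparison. With fed cells and an hour at most, I expect little of that, and a ring around a particle several microns wide looks quite different from a neighbouring autophagosome. Your unstimulated wells will show that background. Unequal uptake should matter little because you score a fraction of internal compartments, while matched reconstitution removes ATG16L1 abundance as a likely explanation. Detection of the opsonising IgG in place of the receptor is something your staining controls should reveal.

I therefore expect a large separation, probably clearest at 30 minutes. The full-length line should show LC3 on a substantial share of receptor-positive phagosomes, plausibly some tens of percent, and the WD40-deleted line should sit near background. I am confident of the direction and fairly confident of a severalfold difference, though less sure of the absolute percentage, which depends on opsonisation and your scoring threshold. Three experiments with 100 cells per line should resolve that gap comfortably, even if closely similar variants remain hard to rank.

I would book the block and run the whole panel as planned.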